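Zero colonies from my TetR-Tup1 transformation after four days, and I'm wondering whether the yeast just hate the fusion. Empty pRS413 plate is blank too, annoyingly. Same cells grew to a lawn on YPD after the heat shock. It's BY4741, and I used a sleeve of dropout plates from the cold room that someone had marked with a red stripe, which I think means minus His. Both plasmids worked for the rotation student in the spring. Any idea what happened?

I'd suspect the plates first. The empty pRS413 failed too, so this experiment says nothing against TetR-Tup1, and the YPD lawn shows that plenty of cells survived. BY4741 needs histidine, leucine, methionine and uracil, and pRS413 only supplies HIS3. If the red stripe means minus Leu or minus Ura, or the mix also omits methionine, nothing would grow.

To check, streak a known His+ strain with BY4741's other markers, ideally one of the rotation student's pRS413 transformants, on a red-stripe plate and on a freshly made SC-His plate. Put plain BY4741 on both as a negative control. Growth of the transformant only on the fresh plate gives you the answer in two days. Asking whoever poured the sleeve may be quicker still.

If the plates are fine, the transformation itself probably failed, since a lawn shows survival but not DNA uptake. The usual culprits are old PEG, carrier DNA that wasn't denatured, or cells past log phase. Least likely is that both plasmid stocks have deteriorated since spring, which a quick gel will show.

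I wouldn't wait for the streaks before repeating it. Pour SC-His yourself, checking that it contains leucine, methionine and uracil. Harvest cells at an OD600 of about 0.6 to 1, use fresh 50% PEG 3350, freshly boiled and chilled carrier and about 500 ng of plasmid, and heat shock for 40 minutes at 42 °C. Include empty vector and no DNA, and split the empty vector between old and new plates. You should see hundreds of colonies in two or three days. If it's blank again, borrow reagents and a HIS3 plasmid from someone whose transformations are working.

The fusion only becomes a suspect if the empty vector grows well and TetR-Tup1 gives nothing or pinpricks. In that case, try a weaker or inducible promoter.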